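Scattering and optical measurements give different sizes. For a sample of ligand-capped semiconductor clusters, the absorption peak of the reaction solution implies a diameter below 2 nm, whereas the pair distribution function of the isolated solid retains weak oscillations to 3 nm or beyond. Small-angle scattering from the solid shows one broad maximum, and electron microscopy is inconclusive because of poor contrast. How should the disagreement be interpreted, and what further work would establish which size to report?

Most likely the two measurements describe different material, because some clusters grew or fused during isolation. A small fraction of larger crystals can dominate the pair distribution function at long distances.

Alternatively, the oscillations may reflect ordered packing of intact clusters or termination ripples. Optical sizing curves are also unreliable below 2 nm. The small-angle maximum probably gives the spacing between clusters, including ligands.

First redissolve the solid and compare its absorption with the original. A new red tail indicates growth and calls for gentler isolation. For oleate-capped CdS magic-size clusters, remaking them with phenylacetate can prevent dots forming during purification, though not necessarily in every lab, so repeat this check. If the spectrum is unchanged, measure small-angle scattering in dilute solution and, ideally, a solution pair distribution function. Oscillations that vanish implicate packing, while those that shift with the Q cutoff are artifacts.

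Report the core diameter from solution scattering, labeling the optical value as an estimate.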